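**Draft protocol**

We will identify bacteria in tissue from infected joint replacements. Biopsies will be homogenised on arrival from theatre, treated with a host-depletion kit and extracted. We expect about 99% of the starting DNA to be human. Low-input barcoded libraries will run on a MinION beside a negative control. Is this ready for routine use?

**Comments**

An extra purification precedes a sensitive instrument, and such steps can pass on substances that suppress detection. Desalting peptides can likewise reduce mass spectrometry identifications, probably in part through detergent carryover.

For flagged blood cultures, this argues against depletion: it can yield pore-killing DNA, probably from contaminants, for a mere 1.6-fold gain. But that argument depends on culture having already enriched the microbes. These biopsies are uncultured. At 99% human, the possible gain is a hundredfold, and without depletion almost every read would be wasted. Proceed as drafted.

1. Homogenise the fresh tissue.
2. Deplete host material and extract according to the kit instructions, including the negative control.
3. Prepare and sequence the libraries as usual.
4. Remove the remaining human reads and identify the bacteria.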